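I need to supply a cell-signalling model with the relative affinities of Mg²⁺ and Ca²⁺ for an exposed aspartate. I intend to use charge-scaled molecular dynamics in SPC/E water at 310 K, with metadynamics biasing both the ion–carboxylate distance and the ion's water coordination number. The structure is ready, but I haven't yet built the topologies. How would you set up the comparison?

The usual fear is that magnesium sheds water too slowly to sample, but your bias on coordination number already addresses that.

The open decision is whether both candidates get the same value of an adjustable parameter. Doing so feels impartial, but if their ideal values differ, the one further from its ideal is misrepresented. Genomics offers an example: the temperature suited to tagging accessible DNA in unfixed nuclei gives weak promoter signal in fixed ones, which do better hotter, while that extra heat makes unfixed nuclei worse.

Here the parameter is the charge-scaling factor. No analogy tells you which ion suffers, but for carboxylate it is calcium, probably because it retains more charge when coordinated by oxygen. A uniform 0.8 describes Mg²⁺ acceptably while handing it a false lead of about 3 kJ/mol, which would skew your affinity ratio roughly threefold.

Build separate topologies, and calibrate each on acetate. Begin with 0.80 for Mg²⁺ and 0.85 for Ca²⁺, scaling the binding partner equally and preserving neutrality. After conversion to standard conditions, aim for −7.3 to −3.4 kJ/mol with magnesium and −6.8 to −2.5 with calcium. Then move to the aspartate. These factors aren't validated against protein affinities, so give your model a site-specific preference only if it clearly exceeds the acetate baseline.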